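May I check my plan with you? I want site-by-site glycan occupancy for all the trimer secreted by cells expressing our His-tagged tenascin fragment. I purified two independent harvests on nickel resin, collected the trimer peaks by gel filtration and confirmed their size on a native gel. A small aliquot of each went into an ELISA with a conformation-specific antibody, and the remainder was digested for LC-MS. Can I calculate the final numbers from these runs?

Yes, use the runs you have. For every site, divide the glycosylated peptide signal by the glycosylated and unglycosylated signals together, and report both harvests with their purification route.

Occupancy can be inflated, even far from an epitope, when an antibody sensitive to folding or glycans decides which molecules reach the spectrometer. Your antibody touched only the ELISA aliquots. The digested protein came through nickel capture and gel filtration, which is the appropriate way to sample secreted trimer, so your numbers need no correction or additional preparation.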